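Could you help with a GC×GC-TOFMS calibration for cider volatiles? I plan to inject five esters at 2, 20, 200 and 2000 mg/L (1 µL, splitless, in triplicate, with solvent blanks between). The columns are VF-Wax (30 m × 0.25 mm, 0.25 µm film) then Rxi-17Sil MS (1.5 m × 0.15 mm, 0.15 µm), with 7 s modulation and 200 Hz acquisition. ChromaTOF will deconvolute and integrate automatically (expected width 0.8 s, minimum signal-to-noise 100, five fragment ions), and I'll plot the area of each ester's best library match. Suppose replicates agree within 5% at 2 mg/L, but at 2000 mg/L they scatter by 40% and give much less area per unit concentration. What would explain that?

Each ester enters the inlet at 2 ng in the lowest standard and 2 µg in the highest. Some could be lost by evaporation from the vial, backflash in the liner or incomplete splitless transfer. Those losses should be broadly proportional at a fixed solvent and injection volume, however, so the good precision at 2 mg/L argues against them. Adsorption would affect the lowest standard most.

The first column holds roughly 100 ng per compound before peaks distort, so 2 µg will broaden and spread over extra modulations. The modulator then delivers slices containing hundreds of nanograms to a second column whose capacity is roughly tens of nanograms at best. Some ester may also break through the trap. The resulting peaks will be distorted and considerably wider than 0.8 s, although broadening alone conserves total area.

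Area can disappear at the next two steps. Saturation of the ion source or detector flattens the response, and clipping of strong ions changes the spectrum across the peak. ChromaTOF, expecting narrow peaks with constant spectra, can then divide one ester into several entries, misidentify some and fail to combine the slices. Plotting only the best match leaves the remaining area behind. Saturation alone would give a fairly repeatable shortfall, whereas division that changes between injections also explains the 40% scatter.

The likeliest explanation is therefore overload followed by inconsistent software peak splitting, probably worsened by detector saturation. To confirm it, inspect the 2000 mg/L runs for multiple entries around each ester and manually sum a weak, unsaturated ion across all slices, which should restore much of the precision and response. For calibration, use roughly 0.2–20 mg/L splitless, checking linearity at the top, or dilute or split stronger standards about 100-fold, with matching injection conditions for samples.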